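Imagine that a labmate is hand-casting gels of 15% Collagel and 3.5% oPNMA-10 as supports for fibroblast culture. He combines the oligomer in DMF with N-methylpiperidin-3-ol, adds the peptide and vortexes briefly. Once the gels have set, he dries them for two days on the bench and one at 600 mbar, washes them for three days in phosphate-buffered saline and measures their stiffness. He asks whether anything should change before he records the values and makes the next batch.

He should record the values and keep his procedure as it is. Adding the peptide last with a short vortex is a sound way to make these particular gels.

That sequence causes trouble when K₂HPO₄ serves as the base for cross-linking. It then produces weaker gels, and the remedy is to mix the peptide thoroughly with the phosphate for at least 30 s, until clear, before the oligomer is added.

His base, however, is N-methylpiperidin-3-ol. With this organic base, direct mixing performs just as well as premixing in the formulation he is using, so rearranging the additions would gain him no stiffness. The only phosphate in his procedure is in the saline wash, which reaches the gels after they have set and spent three days drying. It plays no part in the mixing step.

His drying and washing schedule is also the normal one for this material. He can report the readings as the swollen stiffness of his supports and cast the next batch in the same way.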